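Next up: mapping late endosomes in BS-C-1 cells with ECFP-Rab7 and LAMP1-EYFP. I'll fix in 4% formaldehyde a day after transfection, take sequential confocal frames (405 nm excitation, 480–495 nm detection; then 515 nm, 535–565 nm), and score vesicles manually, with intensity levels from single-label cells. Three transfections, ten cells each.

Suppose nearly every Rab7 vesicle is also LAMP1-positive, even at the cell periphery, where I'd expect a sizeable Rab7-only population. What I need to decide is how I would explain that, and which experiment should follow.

My first thought is whether the labels could manufacture the overlap. ECFP does emit at 535–565 nm, so simultaneous imaging could make a Rab7-only vesicle look double-positive. But I collect that window under 515 nm excitation, which ECFP barely absorbs, with the 405 nm laser off. Leakage would have to lift nearly every Rab7-only vesicle above threshold, and it should be negligible. Viewing my ECFP-only cells at the same settings would confirm this, and would also expose any formaldehyde-induced fluorescence.

Next I consider what fixation does to the vesicles. Formaldehyde collapses pH gradients, which could brighten EYFP trapped in an acidic lumen. However, the usual C-terminal LAMP1 tag faces the cytosol already, and fixation won't transfer a membrane protein to a separate vesicle. I can't see that erasing a whole population, especially at the periphery, where vesicles are well separated.

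The constructs themselves deserve more thought. Excess LAMP1 can travel through the plasma membrane and earlier endosomes, and excess Rab7 can promote late endocytic fusion. Either could raise the overlap, particularly in bright cells with swollen or clustered vesicles. To explain my result, though, they would have to eliminate a sizeable Rab7-only class even in dim cells. Since native LAMP1 is already abundant on late endosomes, and Rab7 also sits on lysosomes, I expect expression to inflate an overlap that is already high.

I would therefore read this as real co-residence: Rab7 and LAMP1 mark largely the same late endosome–lysosome continuum, and peripheral position doesn't imply a Rab7-only stage. Next I would immunostain endogenous LAMP1 in cells weakly expressing ECFP-Rab7 alone, and both native proteins in untransfected cells, expecting the overlap to persist. To learn what the double-positive vesicles are, I would then use a far-red dextran pulse–chase to separate transit from terminal compartments, with mannose 6-phosphate receptor staining to help distinguish late endosomes from lysosomes.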